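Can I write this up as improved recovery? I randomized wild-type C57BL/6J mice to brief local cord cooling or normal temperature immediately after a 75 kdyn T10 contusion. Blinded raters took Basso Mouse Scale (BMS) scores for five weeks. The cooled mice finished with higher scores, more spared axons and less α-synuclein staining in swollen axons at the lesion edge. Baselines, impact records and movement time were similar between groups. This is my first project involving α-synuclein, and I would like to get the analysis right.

Yes, the ordinary reading applies. BMS becomes a doubtful guide to protection when mice have altered dopamine signalling, as constitutive α-synuclein knockouts do. Injury can apparently uncover weak drive to their stepping circuits, leaving scores low even when more axons survive. In those animals you would compare scores before and 15 minutes after a D1/D5 agonist.

Your mice are all wild type, randomized from one strain, and received no treatment aimed at dopamine signalling. α-Synuclein is simply something you stained at the lesion, where it can accumulate in damaged axons. There is no lifelong deletion whose effects the injury could unmask, so you have no reason to add a drug challenge.

Analyse the scores with a model that includes treatment, time and their interaction and accounts for repeated measurements of each mouse. Report the difference with a confidence interval, along with the proportion reaching plantar stepping (BMS of at least 4). Present the axon counts as separate evidence of protection. Describe the staining as an association, since it does not show that cooling works through α-synuclein.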